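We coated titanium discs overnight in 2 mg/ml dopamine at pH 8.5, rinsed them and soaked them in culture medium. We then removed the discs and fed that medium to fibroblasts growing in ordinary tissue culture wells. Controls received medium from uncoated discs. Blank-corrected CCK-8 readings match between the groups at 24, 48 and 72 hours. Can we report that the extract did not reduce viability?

CCK-8 signal is cell number multiplied by activity per cell. On surfaces that already support growth, substantial polydopamine coatings can improve attachment yet slow division, so the signal starts above control and falls below it over 24–72 hours. That requires contact. Your discs were removed and both groups grew on ordinary plastic, so the usual reading holds. Divide the extract signal by its time-matched control, and report no detectable reduction. Findings on the contact effect vary between laboratories, so check with a direct-seeding time course if you later grow cells on the discs.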